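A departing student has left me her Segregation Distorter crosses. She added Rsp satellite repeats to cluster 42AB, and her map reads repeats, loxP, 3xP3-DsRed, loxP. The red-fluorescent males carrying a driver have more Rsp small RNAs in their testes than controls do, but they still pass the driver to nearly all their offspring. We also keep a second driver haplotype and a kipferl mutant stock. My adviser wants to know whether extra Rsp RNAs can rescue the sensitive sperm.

Those males still glow, so every cross was done with a strong promoter inside 42AB. That can hide a rescue even when the reads look right. The precedent is only one construct, but her loxP sites make it easy to check.

I'll cross to Cre, collect DsRed-negative chromosomes, get rid of Cre, and use PCR to make sure I lost the marker and kept the repeats. That stock is the real experiment. It goes beside the red and parental stocks on one background, with ten or more fathers each and fresh testis libraries, where I'll also watch 42AB output. Each father's score is D/(D + wN), with D and N his driver and non-driver offspring and w the driver to non-driver ratio from heterozygous mothers. I'll run both haplotypes, asking whether each depletes Rsp RNAs relative to a non-driver with equal Rsp copy number.

The kipferl stock could supply extra RNAs from native Rsp, but I won't count it until replicated sequencing shows them rising in testes of the exact genotype I cross. Even then it is only support, since it disturbs other repeats. Rescue confined to excised males, backed by that support, would point to masking by the marker.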